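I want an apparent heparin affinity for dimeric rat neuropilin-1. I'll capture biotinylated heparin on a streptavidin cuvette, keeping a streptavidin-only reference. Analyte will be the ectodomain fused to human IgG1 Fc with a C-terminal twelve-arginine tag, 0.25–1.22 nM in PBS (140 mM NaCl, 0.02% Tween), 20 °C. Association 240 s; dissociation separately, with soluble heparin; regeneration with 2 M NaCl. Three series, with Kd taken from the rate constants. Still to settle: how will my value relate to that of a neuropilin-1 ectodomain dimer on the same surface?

The comparison depends on which parts of the analyte touch the heparin. Human IgG1 Fc has little affinity for it at physiological salt and pH, so the Fc itself is of little concern. The arginine tag is different. Twelve consecutive arginines make a strong heparin-binding peptide, and the dimer carries two, adding 24 positive charges that can engage the surface alongside the neuropilin b1b2 domains. At 140 mM NaCl, those contacts should slow dissociation and may speed association.

None of the planned steps separates the two contributions. The streptavidin reference has no heparin, while soluble heparin and 2 M NaCl disrupt both kinds of binding. Three series would simply reproduce the bias.

I should remove the tag or use an ectodomain-Fc without it, extending the concentration range upwards as needed. Fc with the same tag would reveal tag binding, but its signal cannot simply be subtracted because linked sites bind cooperatively.

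As designed, my apparent Kd will be lower than that of the untagged dimer, possibly by orders of magnitude, and cannot be reported as neuropilin-1's affinity.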